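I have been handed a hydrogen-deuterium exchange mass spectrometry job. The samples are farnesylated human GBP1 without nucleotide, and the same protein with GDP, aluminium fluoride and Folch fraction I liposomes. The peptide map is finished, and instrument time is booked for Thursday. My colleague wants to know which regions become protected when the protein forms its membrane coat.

Exchange averages over everything in the tube, so I need to know what most of the protein is doing. With Folch, it will probably be in free discs and stacks, with its farnesyl groups buried inside them, while the vesicles stay largely bare. I could map a soluble polymer and call it a coat.

I will ask for liposomes made from brain polar lipid extract, or failing that, Folch with 25% cholesterol. Extra phosphatidylserine or PI(4,5)P2 is no remedy, because negative charge does not ensure binding. Nor can I isolate coats by pelleting, since the polymers come down too.

Labs differ on this lipid preference, so I will test our batch before Thursday. With Alexa Fluor 488 near the C-terminus and 0.5% rhodamine-PE in the vesicles, I will excite at 495 nm, subtract directly excited rhodamine emission, and see whether I590/(I590 + I520) rises on activation. I also want to see fringed vesicles in negative stain. Finally, I will add an activated sample without lipid, to show what protection polymerisation alone produces.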